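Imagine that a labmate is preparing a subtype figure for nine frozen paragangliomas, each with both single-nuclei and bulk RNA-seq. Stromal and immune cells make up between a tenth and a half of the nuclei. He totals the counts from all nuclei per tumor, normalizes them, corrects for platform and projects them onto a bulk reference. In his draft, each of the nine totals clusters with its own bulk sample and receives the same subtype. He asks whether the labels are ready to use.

The labels are ready. The concern with totals of this kind is that counts from normal nuclei sometimes carry a paraganglioma's profile away from the bulk profile of the same tumor. Not every lab gets the same result, which is why agreement with one's own paired samples is what decides the matter. Where a profile does stray in that way, totaling just the neoplastic nuclei brings the pair back together.

His draft already contains the deciding comparison. Every tumor has a bulk partner, every total clusters with that partner, and the subtypes are identical within each pair. No label rests on an unpaired sample. A stromal and immune share of one half might catch a reviewer's eye, but that share alone is no reason to reject a profile that matches its bulk sample. Rebuilding the totals from neoplastic nuclei would have no mismatch to repair.

He should keep the all-nuclei profiles, state their agreement with bulk in the legend, and finish the figure with the current labels.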